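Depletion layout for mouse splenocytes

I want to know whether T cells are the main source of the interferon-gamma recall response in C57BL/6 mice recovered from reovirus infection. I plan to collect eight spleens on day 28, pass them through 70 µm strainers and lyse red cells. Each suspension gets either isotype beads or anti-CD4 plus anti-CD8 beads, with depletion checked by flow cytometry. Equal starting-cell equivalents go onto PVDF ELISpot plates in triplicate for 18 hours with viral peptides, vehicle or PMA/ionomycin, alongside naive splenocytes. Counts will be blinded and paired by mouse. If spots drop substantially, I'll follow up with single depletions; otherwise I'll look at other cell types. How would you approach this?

A spot requires a responsive cell to survive preparation, meet its peptide and secrete onto the membrane, so I'm asking what besides T cell removal could change the count. Straining and red cell lysis lose some cells, but both arms share those losses, and isotype beads account for nonspecific trapping. Day 28 is a reasonable time to find memory cells in the spleen.

The beads will also remove some dendritic cells, since mouse splenic subsets carry CD4 or CD8 alpha. That would worry me with whole virus or protein, which needs processing. Peptides can load directly onto MHC on the remaining B cells and other presenters, so a general failure of presentation is unlikely.

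Depletion could also enrich the surviving populations and inflate their contribution, but plating equal starting-cell equivalents avoids that. Residual T cells could sustain spots, which your flow check addresses. Bead antibodies can mask staining, although well-coated cells are the ones most likely to have been removed. PMA/ionomycin will show whether the remaining cells can still secrete, even if their total response is lower.

The subtler possibility is that NK cells make some of the interferon-gamma in response to T cell cytokines, so their spots would vanish too. Strictly, depletion measures dependence on T cells. With peptides and only 18 hours of culture, though, direct T cell secretion is much the likelier source of most spots. Vehicle and naive wells cover spontaneous and innate responses. Peptides do favour T cells, so the result describes recall to those peptides, which is a normal meaning of a recall response.

I'm fairly confident that none of these risks is large enough to misdirect your next experiment. I would go ahead as planned, with single depletions to follow if the spots drop substantially.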